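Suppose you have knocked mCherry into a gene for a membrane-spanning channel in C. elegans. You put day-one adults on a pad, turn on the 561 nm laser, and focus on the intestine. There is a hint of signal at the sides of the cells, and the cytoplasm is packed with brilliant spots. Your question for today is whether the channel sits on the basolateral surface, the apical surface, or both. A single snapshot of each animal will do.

Look at an untagged worm and you will find spots there too. Gut granules have their own fluorescence, and a longer exposure simply collects more of it.

The remedy is hot water. Rinse the adults, with no levamisole, and add about 1 ml of water at 95°C to the drained worms. Cool them promptly, having tried times between a few seconds and a minute to find the shortest that works. For unknown reasons, the granules go almost dark under 488 and 561 nm light, yet mCherry and GFP can survive.

What decides success is where your protein lives. A channel embedded in the plasma membrane will generally stay put. Cytosolic proteins, peripheral membrane proteins, and those inside nuclei or mitochondria tend to fade or scatter.

The evidence is modest, so always photograph live siblings and untagged controls at the same settings, checking pattern as well as brightness. Remember too that the flat lumen becomes a round tube. Any apical-to-basolateral ratio needs matched optical sections and confirmation in living worms.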